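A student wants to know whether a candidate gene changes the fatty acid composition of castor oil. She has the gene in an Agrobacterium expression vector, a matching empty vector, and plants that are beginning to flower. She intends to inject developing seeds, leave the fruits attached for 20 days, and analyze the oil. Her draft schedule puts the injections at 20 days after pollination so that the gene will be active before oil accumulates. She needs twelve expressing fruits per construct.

**1. Should she keep her schedule?**

No. She should inject the endosperm at about 40 days after pollination, when oil synthesis is fastest. Nearly all seeds injected at 20–30 days abort within 20 days, possibly because their endosperm is still dividing. Many look viable after five days, so an early inspection would mislead her.

**2. Why not wait until day 50?**

Survival improves, but synthesis is slowing and drying has begun, leaving little new oil for the gene to influence. The timing rests on limited evidence and can shift with cultivar and temperature. She should open spare fruits to confirm that the endosperm is well defined, accumulating oil and still moist.

**3. How many fruits should she inject?**

Even at 40 days, with a dilute suspension (optical density 0.2) and a second hole to release pressure, she should expect to lose 50–60%. She must divide the number needed by the product of the survival and expression fractions. Assuming 40% survive and three quarters of those express, she needs 12 ÷ (0.4 × 0.75) = 40 per construct.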